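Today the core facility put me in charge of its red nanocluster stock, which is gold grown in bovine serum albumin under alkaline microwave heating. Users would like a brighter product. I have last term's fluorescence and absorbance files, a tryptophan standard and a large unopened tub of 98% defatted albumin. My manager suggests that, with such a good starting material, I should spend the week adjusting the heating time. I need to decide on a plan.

Before touching the timer, I should think about the template. Protein purity has the greatest influence, and 98% covers that. I must not economize with 96% later, which could sacrifice around 30% of the yield.

Defatting is another matter. It loosens the protein, but NaOH and heat do that anyway, and clusters glow somewhat better with fatty acids present. A more rigid or less polar environment is the likely, unproven explanation. Pure albumin with its fat left on would have been the better purchase for direct use. Happily, six palmitic acids per protein should make our tub about 1.25 times as efficient, overtaking that option.

On Monday I will run two reactions. Each gets 1 mL of albumin at 40 mg/mL and 1 mL of 10 mM chloroauric acid, mixed for 90 seconds, followed by 0.2 mL of 1 M NaOH and a further 90 seconds of stirring. Heating is 150 W for 10 seconds, with 20 minutes of standing afterward.

I will immediately pool them and dispense four 1.1 mL portions, each holding 20 mg of protein. Six equivalents weigh 6 × 20 × 256/66,400, or 0.46 mg. From 15 mg/mL palmitic acid in ethanol, my 0, 1, 2 and 6 equivalent tubes therefore receive 0, 5, 10 and 31 µL, plus enough ethanol to match. I need this series because nobody can promise that our lot responds, and higher ratios have no demonstrated benefit.

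By Friday, undialyzed tubes kept at 4 °C should be at their brightest. I will read dilutions together under 280 nm excitation, taking the 650 nm band's area without the protein peak. The yield is 0.12 × (sample area/tryptophan area) × (tryptophan absorbance/sample absorbance) × (sample refractive index/reference refractive index)².

If yield tracks dose, six equivalents becomes our standard. Labels will warn users that brightness may halve within a month.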